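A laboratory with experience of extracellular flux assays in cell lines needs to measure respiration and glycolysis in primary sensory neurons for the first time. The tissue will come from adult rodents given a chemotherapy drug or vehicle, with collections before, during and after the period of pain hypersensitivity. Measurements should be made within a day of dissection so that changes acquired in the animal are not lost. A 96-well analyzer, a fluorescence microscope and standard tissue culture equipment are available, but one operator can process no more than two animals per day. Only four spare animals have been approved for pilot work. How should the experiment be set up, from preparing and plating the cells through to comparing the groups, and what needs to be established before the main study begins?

I'd assay dorsal root ganglion neurons after overnight culture, pairing one treated and one vehicle animal per plate.

- Digest with collagenase/dispase (60 to 90 minutes), triturate gently and clear debris through 15% BSA. Purification is probably unnecessary: in overnight adult rat cultures, the large neurons can dominate both readouts despite being outnumbered.
- Seed small droplets on poly-D-lysine/laminin, intermixing groups and keeping blanks. Top up once attached.
- Measure OCR and ECAR, injecting oligomycin (1 µM), FCCP, then rotenone/antimycin (0.5 µM each).
- Normalize to imaged neuron counts, checking that neuronal proportions match between groups.

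Use two pilot animals for yield and density (2,000 to 8,000 neurons/well), one for FCCP titration (0.05 to 4 µM), and one, ideally treated, for rehearsal. Confirm that signal scales with density and ECAR falls with 50 mM 2-deoxyglucose.

Species or treatment could change the glial share, so wash the loosely attached neurons from uncoated pilot wells shortly after plating. Assay alongside unwashed sisters, scaling for glia retained. Enrich only if that share could explain your expected effect.

Budget provisionally for six pairs per timepoint, staggering dosing and confirming hypersensitivity. Analyze animal means blind, testing treatment by time with plate as a random effect.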